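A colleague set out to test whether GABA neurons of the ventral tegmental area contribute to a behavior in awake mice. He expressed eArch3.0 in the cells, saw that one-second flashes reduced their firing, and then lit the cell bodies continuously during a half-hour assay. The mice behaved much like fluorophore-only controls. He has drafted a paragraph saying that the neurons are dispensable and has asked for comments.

The conclusion is premature, because nothing shows that the neurons stayed inhibited. The flashes establish responsiveness alone. Although Arch generates large currents, its effect on this population can weaken within the first minute of steady light, so firing may have been close to normal for most of the assay.

He should repeat the experiment with eNpHR3.0. Despite its reputation for inactivation, it can maintain suppression here for 30 minutes. A sensible starting point is about 10 mW of continuous 532 or 561 nm light, matched in controls.

Direct evidence is scarce and reports from other groups are mixed, so he should first make full-length optrode recordings, ideally in his Arch mice as well. Remaining activity is 100 × light-on firing / light-off firing in the same behavioral state. He should bin the opening minute in seconds and the rest in minutes, then compare each bin with 100% using Bonferroni-corrected one-sample tests. Only if early and late suppression are similar does a null result carry weight, and he should still describe the cells as suppressed rather than silenced.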